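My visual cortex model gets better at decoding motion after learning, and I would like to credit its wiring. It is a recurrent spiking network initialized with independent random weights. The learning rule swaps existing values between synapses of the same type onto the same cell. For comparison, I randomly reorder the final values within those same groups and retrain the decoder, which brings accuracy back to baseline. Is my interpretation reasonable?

Best answer: Yes, it is. You would need a separate random control with matched excitation/inhibition balance if learning had changed overall synaptic strength, since reordering fitted weights can cause damage that exaggerates the role of wiring. Your rule only swaps values, however. Each cell retains its original totals, and your reordered network is statistically just another initialization. Placement is the only thing that learning could have improved. Keep your comparison, and present the held-out accuracy difference with its uncertainty across seeds.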